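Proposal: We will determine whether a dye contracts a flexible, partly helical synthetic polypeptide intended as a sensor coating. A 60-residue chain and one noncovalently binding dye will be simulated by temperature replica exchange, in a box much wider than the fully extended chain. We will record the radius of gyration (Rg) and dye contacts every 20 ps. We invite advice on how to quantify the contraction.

Review: Contact between periodic images is the customary objection, but your box is wide enough to dismiss it.

The open issue is the comparator. With only one system planned, "without dye" can only mean the moments when the dye happens to be elsewhere. Whenever a process sorts its own observations into treated and untreated, incomplete sampling can make its preferences look like its effects. Should the dye linger on coiled-up chains, the dye-free moments would overrepresent stretched ones, and you might build a sensor around a contraction that doesn't exist.

The evidence is thin and comes from disordered protein simulated with REST2. There, apparently converged unbound frames can be roughly 1 Å more expanded than the protein simulated alone, accounting for all the seeming compaction. Selective capture is the probable explanation. Your polymer could err by another amount, or the other way.

Please budget for a chain-only simulation with identical force field, box and temperatures, and comparable length. At the temperature of interest, count frames with any heavy-atom contact within about 6 Å as bound. Subtract the chain-only Rg from the bound value, and from the all-frame value for the net response at this concentration. Report the unbound mismatch too. Include free-energy surfaces over Rg and helicity for the bound and chain-only ensembles, as compact helices may become commoner with no change in average size.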